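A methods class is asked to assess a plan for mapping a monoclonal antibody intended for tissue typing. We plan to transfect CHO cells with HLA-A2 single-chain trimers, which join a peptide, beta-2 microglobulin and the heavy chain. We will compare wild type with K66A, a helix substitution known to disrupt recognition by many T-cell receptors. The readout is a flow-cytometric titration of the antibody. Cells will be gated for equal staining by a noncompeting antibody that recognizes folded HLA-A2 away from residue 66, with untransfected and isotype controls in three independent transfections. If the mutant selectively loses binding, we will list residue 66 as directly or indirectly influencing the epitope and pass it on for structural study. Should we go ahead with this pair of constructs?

I am relying on the idea that a binding difference between these constructs comes from residue 66 in an otherwise comparable molecule. What nobody has measured is whether both grooves hold the peptide equally well. I know from the structure of HLA-A2 that lysine 66 contacts the peptide near its amino terminus, as well as being accessible to receptors. Suppose alanine loosens that end. The peptide could shift, and the test antibody could lose binding without ever touching residue 66, while the distant reference epitope stayed intact.

How much damage would that do? In the severe version, the groove empties and the molecule unfolds or never reaches the surface. But the tether keeps the peptide at a high local concentration, and the cells are matched for folded HLA-A2, so wholesale collapse is a poor explanation for selective loss. The mild version, a local change in peptide or helix position, is quite plausible. Yet that is an indirect influence on the epitope, which is exactly what the proposed wording allows. Separating it from direct contact is the job of the structural study.

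Could the trimer format itself mislead me? The peptide linker leaves the far end of the groove and might obstruct an antibody, but both constructs share it, and serious obstruction would show up as poor binding in the wild-type titration. The same goes for an unsuitable peptide. Hamster beta-2 microglobulin is unlikely to displace much of a covalently attached partner, and the untransfected cells cover binding to hamster proteins.

I also wonder whether a mutation chosen for its effect on T-cell receptors has any bearing on this antibody. It may have none, but that only makes unchanged binding a possible outcome. It would not undermine a selective loss reproduced across three transfections.

My strongest alternative therefore turns out to fall within the claim being made, and I am fairly confident that the design supports that claim. I would go ahead with this pair of constructs as planned.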